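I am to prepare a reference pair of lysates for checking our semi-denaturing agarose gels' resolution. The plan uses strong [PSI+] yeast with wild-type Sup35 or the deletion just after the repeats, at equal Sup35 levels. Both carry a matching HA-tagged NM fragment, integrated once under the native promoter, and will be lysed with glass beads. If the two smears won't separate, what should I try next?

Most people would suspect unequal expression, but the Sup35 levels match.

What bothers me more is that my detection reagent is present while the things I'm measuring are being built. A probe in that position can change its target without making cells sick. I'm reminded of MitoTracker Red, which can make plant mitochondria look elongated, so that even the controls misrepresent normal shape.

Here NM enters the aggregates, and for this deletion its known effect is to cancel a slight enlargement, possibly by recruiting chaperones. I could blame a perfectly good gel for failing to separate samples that no longer differ.

So I'll change strains before touching the agarose. The fragment can erase the shift despite its single copy, native promoter and matching deletion. I'll run fragment-free lysates at matched protein levels and blot with Sup35 antibody. If the reference must carry HA, I'll tag matching full-length protein between M and C, run all four strains together, and require a shift of the same direction and similar size.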